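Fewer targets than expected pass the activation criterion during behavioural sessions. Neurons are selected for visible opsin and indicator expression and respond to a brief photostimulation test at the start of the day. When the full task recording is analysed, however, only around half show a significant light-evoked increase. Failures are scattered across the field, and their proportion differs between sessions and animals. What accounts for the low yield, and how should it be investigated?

The likeliest explanation is that marginal responders pass the morning test but fail under task conditions, where ongoing activity obscures or suppresses small responses. Visible expression does not guarantee reliable activation. Repeat the morning test immediately before and after the task, using the same target groups, power and criterion, and plot task responses over time.

1. If both tests pass, suspect masking by sensory activity, movement or arousal. Compare stimulated with matched unstimulated trials, exclude artefact frames, and check effect sizes and trial counts. Add light-only trials for a cleaner measurement. A coincident sensory stimulus can also recruit inhibition. In layer 2/3 barrel cortex, untuned and ipsilateral-preferring targets tend to lose part of their light response, while those well driven by the contralateral whiskers keep it. This may differ elsewhere, so compare combined responses with the sum of light-only and sensory-only responses, split by tuning.
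2. If responses decline and the image has shifted, cells have drifted off target. Even 5 to 10 µm laterally matters, and offline registration cannot restore missed light. Realign between blocks or correct motion online.
3. If responses decline in a stable field and recover with rest, suspect opsin desensitisation. Space trials further apart or alternate ensembles.
4. If cells respond individually but fail in groups, power per cell is probably too low, although recruited inhibition can contribute. Recalibrate with the actual pattern or use smaller groups.

If yield stays low, screen more candidates with about 20 repeats of the task pattern and keep the most reliable. Report confirmed responders per session and use that number in behavioural analyses.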